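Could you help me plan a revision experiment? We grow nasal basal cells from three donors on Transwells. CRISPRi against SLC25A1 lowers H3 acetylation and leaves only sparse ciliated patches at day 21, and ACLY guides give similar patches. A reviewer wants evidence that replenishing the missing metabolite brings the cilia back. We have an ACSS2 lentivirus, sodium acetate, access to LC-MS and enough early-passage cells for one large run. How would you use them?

Spend most of those cells on restoring citrate, even though it means ordering constructs. With ACSS2 and acetate, expect no recovery and probably even fewer cilia. Your LC-MS could look encouraging all the same, since ACSS2 increases whole-cell acetyl-CoA without necessarily replacing what ACLY provides for differentiation.

First, set up the metabolite rescue. Check SLC13A5 expression, which is usually negligible in airway basal cells. Without this importer, adding citrate is a poor test. Give the CRISPRi cells SLC13A5 or empty vector, each with and without citrate, and use your LC-MS to show that citrate rises inside them. Look for partial recovery that needs both transporter and supplement.

Second, restore the carrier from a construct your guides cannot silence. Run wild type beside transport-dead R282H at comparable protein abundance. If only wild type works, you have implicated transport.

Third, find out how much acetate your medium contains. At 1.8 mM, a further 2 mM may add no acetyl-CoA, so your untreated wells could already be saturated.

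Fourth, assign spare inserts to a test of substitution. Give both nontargeting and SLC25A1 cells ACSS2 alone, acetate alone, both or neither. The nontargeting set will show whether the treatment does damage in its own right.

Fifth, harvest twice for every donor. About two days after airlift, measure accessibility and H3K27 acetylation at the FOXJ1 promoter. On day 21, quantify ciliated area, FOXJ1 transcript and goblet cells, which tell you whether differentiation has failed more broadly.

Finally, frame the response around the route. Citrate rescue, your ACLY result and an unsuccessful bypass would together support a need for citrate-derived acetyl-CoA. Present separate pools as an interpretation, since harm from overexpression could also explain a decline, and report the size of any decline from your own cultures.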